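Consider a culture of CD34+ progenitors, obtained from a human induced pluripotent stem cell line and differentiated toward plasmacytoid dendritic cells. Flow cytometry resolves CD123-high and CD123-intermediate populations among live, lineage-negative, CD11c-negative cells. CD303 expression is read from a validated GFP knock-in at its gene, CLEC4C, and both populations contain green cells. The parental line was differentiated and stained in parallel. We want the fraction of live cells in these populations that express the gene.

Begin with the sources of light. After compensation, a cell stained with CD303 antibody gives a signal S = B + E + N, where B is background, E reflects expression, and N comes from nonspecifically bound reagent.

Omitting the antibody removes E and N together, so exceeding that control establishes only that their sum is positive. In CD123-intermediate cells from progenitor cultures, N can dominate, probably owing to CD64. That is why antibody measurements benefit from human IgG plus an Fc blocker.

Here the cell makes the fluorophore itself. No antibody supplies the GFP signal, so N = 0 and S = B + E. Only background remains to be estimated, and ordinary gating is sufficient.

For each CD123 population, place the GFP threshold at the upper edge of the matching parental population. Count the reporter cells above it, calling these counts H and I for high and intermediate cells. With L live cells acquired, the desired fraction is (H + I)/L. Green cells from both populations belong in this measure of CLEC4C expression.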